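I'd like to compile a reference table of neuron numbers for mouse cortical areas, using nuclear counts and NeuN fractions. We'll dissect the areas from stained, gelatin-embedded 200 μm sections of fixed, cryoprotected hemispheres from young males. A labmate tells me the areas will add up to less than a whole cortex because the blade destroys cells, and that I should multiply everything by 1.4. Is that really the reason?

That explanation is only a possibility. Expect a shortfall of around a quarter to a third, but it could reflect either lost tissue or extra white matter and bordering tissue in whole dissections. Skip the 1.4. Keep each animal's other cortex whole, with equivalent borders and white matter. For several animals, add in the sectioned side's white matter and trimmings within those borders. If the totals now agree, restore only missed gray matter. If they still differ consistently, try scaling each animal's counts by its intact-to-sectioned ratio for matched tissue, and tabulate raw values and ratios alongside.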